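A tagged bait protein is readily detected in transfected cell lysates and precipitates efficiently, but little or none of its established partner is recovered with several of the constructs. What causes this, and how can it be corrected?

If the wild-type bait recovers the partner in the same experiment, the failing constructs have most likely lost part of the binding site or folded incorrectly. Good expression and precipitation only show that the tag is present and accessible. Sequence the whole plasmids, confirm the protein sizes and map the changes onto a structure. Extra HSP70 or HSP90 in the precipitate suggests misfolding, which may respond to milder substitutions or better domain boundaries. If tag placement differs, move it or add a flexible linker.

Next, consider altered localisation or modification, which can prevent an intact bait from binding in cells. Check by immunofluorescence, and incubate washed bait beads with lysate containing the partner. Restored binding points to a cellular cause, which you can test by correcting the targeting. A mutation can also block binding by raising phosphorylation at a distant inhibitory site, and this can persist on the beads. If your bait has such a site, blot for its phosphorylation and retest wild type and each mutant with that site changed to alanine. Raised phosphorylation plus rescue suggests a regulatory effect rather than a lost contact.

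If wild-type recovery is also poor, suspect the conditions first. Use fresh lysate in 0.1 to 0.5% NP-40 and 100 to 150 mM NaCl with protease and phosphatase inhibitors, and wash three times quickly in the cold. Co-express the partner if it is scarce, and supply any stimulus the interaction needs.

Always compare partner per precipitated bait alongside wild-type and empty-vector controls, with equal partner inputs. For complexes that cannot survive washing, crosslink cells with about 1 mM DSP for 30 minutes, or use NanoBRET.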